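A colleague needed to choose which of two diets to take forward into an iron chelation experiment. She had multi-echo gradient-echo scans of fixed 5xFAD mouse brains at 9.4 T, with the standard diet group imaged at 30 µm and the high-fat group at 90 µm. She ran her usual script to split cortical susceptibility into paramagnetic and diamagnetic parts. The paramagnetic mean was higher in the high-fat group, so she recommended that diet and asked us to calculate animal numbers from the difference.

Most people would put that difference straight into a power calculation. Here, however, diet is confounded with voxel size. In fixed amyloid-bearing cortex, running DECOMPOSE-QSM at 90 rather than 30 µm raises mean paramagnetic susceptibility (PCS) while lowering diamagnetic magnitude (|DCS|). The components do not shrink together through cancellation, so her estimate cannot be defended as conservative. Identical tissue could look richer in iron.

Before ordering animals, she should rebuild the effect estimate. She needs to denoise the 30 µm complex data and retain the central third of k-space along each axis, keeping the field of view. She should then repeat unwrapping, background removal, per-echo inversion and decomposition, using the same echoes and physical kernel sizes for both diets. Averaging finished maps would miss the reconstruction bias.

The change within each standard diet brain estimates what resolution contributes. Only the difference between diets at 90 µm, with its variance, belongs in the power calculation. Because PCS is not specific to iron, ferritin staining should support any remaining difference before she commits to chelation.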